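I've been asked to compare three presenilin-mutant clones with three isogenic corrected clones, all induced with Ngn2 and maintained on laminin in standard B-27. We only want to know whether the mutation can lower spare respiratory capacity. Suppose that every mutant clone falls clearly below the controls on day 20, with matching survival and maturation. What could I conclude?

Genetic background is the obvious objection, but the controls are isogenic. What catches my eye is the protective medium, since removing a challenge can conceal a weakness. B-27's antioxidants probably do that to presenilin neurons, though the evidence is mixed and needs checking locally. That is why a search for this deficit would use B-27 minus antioxidants from day 5, waiting until day 20 with Ngn2 alone or day 12 with miR-9/9* and miR-124.

But concealment misleads by shrinking a difference until it's missed, and in this supposition the difference is plain. It might be larger with less protection, which wouldn't change my answer. I'd report that the mutation lowers spare capacity under these conditions, with no additional medium arm.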